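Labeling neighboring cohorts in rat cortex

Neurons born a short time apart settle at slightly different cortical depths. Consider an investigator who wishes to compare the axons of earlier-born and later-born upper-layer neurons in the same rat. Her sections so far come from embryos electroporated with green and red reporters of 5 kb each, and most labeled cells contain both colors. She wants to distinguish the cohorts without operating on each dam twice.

Lengthen the red plasmid substantially with inert DNA, and mix supercoiled preparations at equal molarity. Although dilution predicts that the larger plasmid would mark older neurons, expect it in later-born, superficial ones. Small DNA apparently travels farther into the progenitor zone, additionally reaching older cells that settle deeper. Green-only neurons should thus be enriched for the earlier cohort and double-labeled neurons for the later, with considerable overlap. Equal lengths favor co-expression instead. This rests on limited mouse evidence, so first compare the groups' distances from the pia within pilot rat brains.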